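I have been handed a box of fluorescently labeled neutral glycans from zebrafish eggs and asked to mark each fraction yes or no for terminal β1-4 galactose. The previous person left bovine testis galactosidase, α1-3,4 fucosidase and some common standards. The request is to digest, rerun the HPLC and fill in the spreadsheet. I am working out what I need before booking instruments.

My difficulty will be justifying a "no." These eggs can put a β1-4 galactose on another galactose, and the bovine enzyme leaves it there. Fucosidase won't rescue me, because that cap protects the fucose too. Common standards would digest and falsely reassure me.

I'll book LC-MS to find surplus hexoses and fragment the suspects. For linkage, I need a β1-4-specific enzyme that I have seen cut known Galβ1-4Gal, or independent structural analysis. Until other evidence settles them, I'll enter stationary peaks under a third category, "resistant, unresolved."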